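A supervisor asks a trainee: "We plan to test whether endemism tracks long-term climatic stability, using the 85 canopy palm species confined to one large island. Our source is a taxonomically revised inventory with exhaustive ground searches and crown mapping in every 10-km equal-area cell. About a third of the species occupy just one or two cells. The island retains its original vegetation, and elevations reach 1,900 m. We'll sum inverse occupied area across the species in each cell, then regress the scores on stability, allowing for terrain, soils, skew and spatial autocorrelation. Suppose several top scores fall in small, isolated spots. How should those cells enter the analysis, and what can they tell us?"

Let's start with what makes a top score. Measuring area in cells, each species shares one unit among the cells it occupies, so the whole map sums to 85. Roughly 28 species contribute either 1 or 0.5 wherever they occur, whereas thirty species occupying a hundred cells each would together give a cell only 0.3. We should therefore expect sharp local peaks, and an abundance of widespread species will do little to produce them.

Could those tiny ranges be false? With scattered herbarium records we would suspect collecting hotspots, but every cell was searched exhaustively, and canopy palms are conspicuous and had their crowns mapped. The taxonomic revision deals with local synonyms masquerading as endemics. Since all the species are confined to the island, we haven't clipped a larger range at the study boundary, and since the original vegetation remains, we aren't looking at remnants left by clearing.

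Next we ask whether real peaks could mislead the regression. A 1,900 m mountain or an unusual soil can support narrow endemics whatever its climatic history, but terrain and soils are already in the model. Neighbouring cells share species, and the scores will have a long upper tail, which is why we allow for autocorrelation and skew. Trimming or smoothing the peaks would remove the very concentrations of restricted species that we set out to explain.

As for interpretation, peaks in unusually stable places strengthen the predicted association, while peaks in unstable places count against it. Neither tells us whether the palms originated there or merely survived there, since present ranges can't separate those histories.

So we keep these cells at their full scores and run the analysis as planned. There is little risk that they are artefacts, and we can read them as real centres of narrow palm endemism, with the island-wide fit telling us whether such endemism tracks stability.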